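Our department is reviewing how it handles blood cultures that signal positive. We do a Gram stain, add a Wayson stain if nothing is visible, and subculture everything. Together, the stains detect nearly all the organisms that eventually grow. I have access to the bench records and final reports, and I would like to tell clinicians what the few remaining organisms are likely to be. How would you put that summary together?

Build it group by group, because high overall sensitivity mainly reflects common, easily seen bacteria. Wayson tends to recover most overlooked Gram-negative rods but only a minority of overlooked yeasts, so the remainder can look very different from your usual isolates.

Take at least a year of records, drop quality control bottles, and use the Gram reading made before anyone saw the Wayson. Classify isolates as visible on Gram (G), visible only on Wayson (W), or invisible on both (M), giving Candida albicans its own row. For every row, report the proportion rescued, W/(W+M), the proportion missed twice, M/(G+W+M), and its share of all M. Confirm that rescued, missed and no-growth bottles account for every initially negative smear.

Meanwhile, tell clinicians that most bottles with two negative smears grow nothing, but that candidemia remains possible. Expect roughly half of any growth to be yeast, mostly C. albicans. The evidence for that is narrow and may not apply to children or other bottle systems. If your table confirms it, consider evaluating acridine orange, which needs a fluorescence microscope.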